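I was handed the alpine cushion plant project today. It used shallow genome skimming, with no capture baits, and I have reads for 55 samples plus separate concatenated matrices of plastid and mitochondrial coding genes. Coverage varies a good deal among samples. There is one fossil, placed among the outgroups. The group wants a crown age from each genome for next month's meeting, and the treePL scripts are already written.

A quick run would pass off a narrow bootstrap interval as the whole uncertainty, when different processing might move the age by tens of percent. I am essentially multiplying the fossil age by crown depth over calibrated node depth. Patchy skims and badly aligned outgroups can distort that fraction in every replicate, even if the tree looks right.

So I need six matrices per genome. I'll make a nucleotide alignment and a codon-aware one, then require 15%, 50% or 80% of genes per sample, adjusting the cutoffs to keep the taxa that define both nodes. Each matrix gets fresh branch lengths, smoothing cross-validation and dated bootstraps, with an identical calibration. The genomes stay separate, and I'll be wariest of the slow, patchy mitochondrial genes.

If intervals separate, I'll examine depth ratios, outgroup alignments and long tips, then rerun on shared samples, since filtering changes sampling too. There is too little evidence for me to guess the direction.

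Finally, I'll vary the fossil age and clock model on the best-quality version and both extremes. My slide will lead with the sensitivity range, with every estimate and interval beneath it.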